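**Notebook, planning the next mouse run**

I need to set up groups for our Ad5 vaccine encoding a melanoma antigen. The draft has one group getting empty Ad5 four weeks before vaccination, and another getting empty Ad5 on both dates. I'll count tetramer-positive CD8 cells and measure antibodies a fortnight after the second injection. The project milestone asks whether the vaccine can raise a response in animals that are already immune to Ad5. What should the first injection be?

I should give empty Ad5 first, as drafted. It creates the vector immunity that the milestone specifies without introducing the melanoma antigen.

When would that injection mislead me? It would if I were measuring everything a prime adds and using these mice to stand for a single vaccination. Previous Ad5 usually dampens antibody and CD8 responses to the encoded antigen in mice, so the prime would tend to look too good. With results varying from lab to lab, I would then need buffer-first mice, both as my main comparator and to check the vector's effect here.

But my question is whether the vaccine works in Ad5-immune animals. Whatever the first exposure does to the response is part of the condition I am meant to test. Naive mice couldn't answer that.

I'll confirm anti-Ad5 antibodies before the second injection, match particle doses, and compare vaccinated mice with those given empty vector twice. Each readout gets its own difference and confidence interval. I'm booking the groups as they stand.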